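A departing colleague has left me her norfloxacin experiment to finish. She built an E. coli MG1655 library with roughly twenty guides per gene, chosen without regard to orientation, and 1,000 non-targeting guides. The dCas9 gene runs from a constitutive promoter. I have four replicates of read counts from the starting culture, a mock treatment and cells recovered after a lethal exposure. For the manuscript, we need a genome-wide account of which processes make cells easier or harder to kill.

I will split the library by strand and keep the template-strand guides as a separate set of weak alleles. Strong coding-strand guides against ribosomal genes will mostly have disappeared before treatment, because dCas9 was never off. Those genes are so dosage-sensitive that mild repression still changes the cell. Discarding their weak guides would hide them, and using those guides as controls would put real signal into the null.

After labeling strands, I will convert reads to frequencies. Baseline fitness is log2(mock/start), and the stress response is log2(norfloxacin/mock). The non-targeting guides alone will define the null, and the minimum mock count will sit where replicate agreement breaks down.

Any gene with at least two passing coding-strand guides will be scored from them. For essential genes whose strong guides are gone, I will use the template-strand guides and mark the result as a partial knockdown. No average will mix the two kinds.

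For each gene, I will compute Z = (mean guide response − null mean)/null standard deviation. I will test its guides against the null by Mann-Whitney and correct for multiple testing. A flat weak-guide score will be reported as inconclusive, since repression may have been too slight.

Then comes the plot most likely to change the manuscript, which shows template-strand responses grouped by function. Most groups should stay near zero. I expect ribosomal genes to rise together, probably because slower metabolism or persistence protects cells. Replication and cell wall genes may instead be sensitized. The direct evidence comes from another species, so the size here needs measuring.

Lastly, I will check that enriched guides carry a modest baseline cost. Slow growers can look enriched merely because the mock culture doubled more often, so I will count colonies before and after treatment. For that, I will use inducible knockdowns tuned to 50–90% of unstressed control fitness, preferably in genes that end their operons.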